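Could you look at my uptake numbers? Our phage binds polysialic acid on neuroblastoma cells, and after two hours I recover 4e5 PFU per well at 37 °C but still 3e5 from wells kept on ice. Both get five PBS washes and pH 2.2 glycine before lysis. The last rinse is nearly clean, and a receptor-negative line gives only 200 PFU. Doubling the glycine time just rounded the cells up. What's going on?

Most likely you are counting surface phage that survives the acid wash. Endocytosis essentially stops on ice, and the negative line argues against sticking to plastic. A clean last rinse only shows that nothing more is coming off. Multivalent binding to polysialic acid can be hard to break, and M13, if that is your phage, tolerates pH 2.2 well. The extra 1e5 PFU at 37 °C could be uptake, but it is also within ordinary titering variation.

I would replace the acid with soluble polysialic acid, which gently displaces phage by occupying its binding sites. Wash twice with medium, then incubate three times for five minutes at 37 °C in fresh medium with 1 mg/mL polysialic acid (colominic acid). Wash five times with PBS, trypsinize briefly, wash twice by pelleting, and move to a fresh tube before lysis. Subtract the titer of identically treated, unlysed cells, which should be a small fraction of the total.

Phages may differ in how readily they let go, so first bind yours on ice and compare acid with competition. A drop of a hundredfold or so confirms surface carryover. Run 37 °C wells alongside to see how much becomes protected.

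If stripping is incomplete, try more competitor or rounds, or remove the receptor with endosialidase (endoN). Proteases may only partly inactivate tailed phages. For M13, try 3 mg/mL subtilisin for 30 to 60 minutes on ice, stopping with 1 mM PMSF and collecting detached cells. Check first that this kills free phage.

If the cold counts stay high, the control may be warming before stripping, or damaged cells may be trapping phage. Prechill the cells for 15 minutes, keep the plate on a metal block in wet ice, use cold solutions until competition, and check viability with trypan blue. If both temperatures fall to background, the phage either enters poorly or loses infectivity inside. Sampling at 15, 30, 60 and 120 minutes may reveal an early peak, though uptake can continue during competition.

As a fallback, stain with antiphage antibody before permeabilization and again in a second colour afterwards. Particles carrying only the second colour are inside, whether or not they remain infectious.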